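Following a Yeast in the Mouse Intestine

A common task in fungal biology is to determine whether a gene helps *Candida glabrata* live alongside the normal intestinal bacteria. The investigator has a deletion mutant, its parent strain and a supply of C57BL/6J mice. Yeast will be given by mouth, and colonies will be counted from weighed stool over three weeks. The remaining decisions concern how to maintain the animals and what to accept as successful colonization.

The normal bacteria are part of this question, so antibiotics could conceal the answer. Begin with a wild-type pilot across several cages on chow and plain water, gavaging 10⁸ cells once. Cecal carriage can last three weeks at only about 10³ CFU/g, which routine dilutions can miss. Therefore, plate undiluted homogenates of stool throughout and of cecum on day 21. Such persistence is known from one facility, and elsewhere mice may clear similar doses within 2–6 days, for unexplained reasons. Proceed only if most animals plateau and remain positive while saline controls stay negative.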